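The job of the antibody CC1 is to pick out oligodendrocytes, which make myelin. In freshly injured mouse spinal cord it can also stain grey matter neurons, for reasons still unknown. A neuronal protein may then seem to have been switched on in oligodendrocytes.

Capsule sugar probes from group B Streptococcus have a similar job, finding B cells specific for one capsule type. They also collect cells that bind several types, probably through sugar receptors called Siglecs, which swells the apparent response.

When membership depends on one tag, outsiders are admitted, and their traits look like discoveries about the group.

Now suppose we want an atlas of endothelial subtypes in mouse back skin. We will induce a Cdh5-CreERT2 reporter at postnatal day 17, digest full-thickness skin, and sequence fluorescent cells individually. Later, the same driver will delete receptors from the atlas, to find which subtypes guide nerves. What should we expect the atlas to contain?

The reporter is our tag, and endothelium is our group. In place of the neurons and the extra B cells, skin supplies perineurial cells, which enclose nerve bundles. Expect a sizable cluster, perhaps one cell in seven on limited evidence, plus some Schwann and mural cells. Trajectory software may present it as an endothelial progenitor, although it doesn't supply vessels in normal skin.

These cells really express Cdh5, so there is no stray binding to block. Identify them by Krt19, Slc2a1, Itgb4 and Perp, with Pecam1 absent, and annotate them separately. Then look up every candidate receptor in that cluster, because your driver will delete there too, and perineurial receptor loss can itself change nerve branching. For shared receptors, assign nerve phenotypes to Cdh5-expressing cells until a driver that separates sheath from vessel supports one.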